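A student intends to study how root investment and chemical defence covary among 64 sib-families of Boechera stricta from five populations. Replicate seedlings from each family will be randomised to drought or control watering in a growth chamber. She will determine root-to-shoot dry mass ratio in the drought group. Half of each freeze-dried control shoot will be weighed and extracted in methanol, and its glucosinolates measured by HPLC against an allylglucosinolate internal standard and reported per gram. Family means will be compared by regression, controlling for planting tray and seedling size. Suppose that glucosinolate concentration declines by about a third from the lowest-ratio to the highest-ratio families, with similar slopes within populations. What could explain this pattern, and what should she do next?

I notice that both traits have shoot mass in the denominator, so I wonder whether arithmetic alone could link them. But the ratio comes from droughted plants and the chemistry from separate control plants, so they share no weighing error. Families could still differ in shoot size across both treatments, yet a common denominator tends to produce a positive correlation, whereas this one is negative. With size also controlled, I can dismiss that.

Next I ask whether the internal standard cancels everything it should. It corrects for handling losses, but glucosinolates differ in UV response, and families may differ in profile. Losing a third of the signal would take a large compositional shift that tracks root allocation within each population. That seems unlikely, and applying compound-specific response factors covers it. Population divergence could also associate unrelated traits, but the similar within-population slopes argue against that.

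I would therefore read this as real negative covariation among families between root allocation under drought and constitutive defence. An allocation trade-off or shared hormonal regulation could explain it, although linked genes or maternal effects could too, and the regression cannot separate them.

Next she should measure both traits under both watering regimes, to learn whether poorly defended families always favour roots or shift more strongly under drought. She could then cross contrasting families, after a generation in common conditions, to see whether the traits cosegregate, and measure fitness under drought and herbivory to test whether the trade-off matters.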